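A fibroblast activation reporter has one job, which is to light up the repair cells that have switched on. A few days after a mouse's heart attack, though, most activated cells are still dark, probably because the reporter trails the protein it represents. Compare bright with dark, and you have activated cells on both sides.

Now take the adult mouse brain. Drive DNA into the ventricle wall with electric pulses, and you label hundreds of cells, but almost none of the stem cells that form spheres in a dish. Delivery probably favors the lining. The spheres still grow, unlabeled.

In each case, you see, the unmarked pile contains the very cells you were after.

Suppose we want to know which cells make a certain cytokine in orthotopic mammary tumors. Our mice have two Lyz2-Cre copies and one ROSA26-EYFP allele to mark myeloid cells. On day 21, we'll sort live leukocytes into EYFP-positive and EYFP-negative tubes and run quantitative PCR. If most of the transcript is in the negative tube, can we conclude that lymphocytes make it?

That tube is our unmarked pile. Neutrophils could be sitting in it, just like the dark fibroblasts and the unlabeled stem cells, and we would hand their credit to lymphocytes.

And there could be plenty of them. Lyz2-Cre marks most neutrophils in healthy blood, but in a mammary tumor it can leave about four in five dark, along with half the monocytes and macrophages, even in homozygotes. Experience varies from lab to lab, so you must check. In the heart you can wait for the reporter to catch up, but here we don't know the cause, so don't assume that waiting helps.

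Stain for each cell type, and measure its labeled fraction on day 21 against a Cre-negative tumor. Then sort neutrophils, monocytes, macrophages, dendritic cells and lymphocytes by surface markers alone, and measure the cytokine in each.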